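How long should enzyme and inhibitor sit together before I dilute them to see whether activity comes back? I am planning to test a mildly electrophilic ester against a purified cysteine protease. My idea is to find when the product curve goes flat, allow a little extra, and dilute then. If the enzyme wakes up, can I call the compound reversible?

Not from that alone. With cathepsin L, some unsaturated esters flatten the curve inside 30 minutes and let plenty of activity return after an hour, but leave you next to nothing after 12 hours. Cathepsin B still recovers from the same compounds at 12 hours, so you have to check your own pair.

Dilute 100-fold into substrate after 1 hour and after a long incubation. Twelve hours would be my first try, if your enzyme and compound last that long. Divide each final steady rate by that of a solvent control that has waited just as long, and run known reversible and irreversible inhibitors both times.

If recovery sinks, my money would be on a loose complex slowly turning into a permanent adduct, but a reversible aldehyde produces that same pattern with cathepsin L. I'd reach next for prolonged dialysis plus mass spectrometry on the late sample, and say "irreversible" only if the enzyme stays dead and the adduct stays on.

If recovery is substantial and doesn't slip, go ahead and call it reversible over that period.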